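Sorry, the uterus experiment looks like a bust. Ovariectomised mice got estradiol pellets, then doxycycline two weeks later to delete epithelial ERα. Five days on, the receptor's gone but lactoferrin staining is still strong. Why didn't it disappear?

Most likely you're seeing lactoferrin made before the deletion, which can mimic ERα independence. Two weeks of estradiol builds a large store, and five days, partly spent losing ERα, may not clear it.

Check Ltf RNA by in situ hybridisation on your existing blocks, alongside undeleted controls:

- If epithelial RNA has collapsed, it's leftover protein and the experiment worked.
- If RNA persists in patches, check adjacent sections for cells that escaped deletion.
- If RNA persists throughout, suspect slow transcript decay, since estradiol stimulation was prolonged.

Next time, rest the mice for two weeks after ovariectomy, give doxycycline for a week, confirm deletion, then start estradiol and collect after one to three days. Include vehicle-treated mice of both genotypes to confirm that lactoferrin starts low. If you're testing maintenance, keep your order and sample two to three weeks after deletion, checking RNA too, since waiting may not clear the staining.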